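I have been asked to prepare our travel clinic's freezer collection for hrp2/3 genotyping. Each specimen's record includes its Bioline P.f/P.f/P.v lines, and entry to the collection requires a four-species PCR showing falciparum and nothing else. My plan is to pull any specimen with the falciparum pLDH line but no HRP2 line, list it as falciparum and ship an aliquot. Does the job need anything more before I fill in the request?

I need to be sure that these really are falciparum, since a missing HRP2 line says nothing about deletions in another species. That would be a concern if I had only the cassettes. On this product, some malariae and ovale infections leave the falciparum pLDH line standing alone. Not every lab gets the same result, so with unidentified blood I would check our lots against PCR-typed infections and withhold the species name, while the patient received prompt falciparum cover.

But nothing enters this collection without PCR for all four species, and only pure falciparum qualifies. The identification I would have ordered is already on file. Calling these specimens unresolved would throw away information, and a lot check would not change which tubes I send.

Confirmed falciparum without an HRP2 line is a proper candidate for genotyping, which will tell us whether the genes are actually missing. I will match the tube labels to the records, list the specimens as falciparum and ship the aliquots.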